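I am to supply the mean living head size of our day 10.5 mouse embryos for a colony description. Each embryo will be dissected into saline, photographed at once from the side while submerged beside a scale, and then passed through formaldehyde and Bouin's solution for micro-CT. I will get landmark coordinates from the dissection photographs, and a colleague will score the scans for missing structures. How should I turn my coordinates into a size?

I should calculate centroid size in the ordinary way and report it with no correction. For each head, I will convert the coordinates to millimetres using the scale, find the average landmark position, sum the squared distances of the landmarks from that point, and take the square root.

The mention of Bouin's made me pause. Used after formaldehyde, it can take about a quarter off the linear size of an unossified mouse head and alter its shape. Results differ between labs, so if my coordinates came from the scans, I would need to check them against fresh embryos before calling anything a living size.

But my photographs are taken before any fixative touches the tissue. Whatever happens in the vial later cannot change them, and scaling them up would only make the heads too large. My colleague can use uncorrected specimens too, since that job concerns only whether structures are present.

I will report the mean and standard deviation as measured, described as side-view centroid size of fresh heads.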